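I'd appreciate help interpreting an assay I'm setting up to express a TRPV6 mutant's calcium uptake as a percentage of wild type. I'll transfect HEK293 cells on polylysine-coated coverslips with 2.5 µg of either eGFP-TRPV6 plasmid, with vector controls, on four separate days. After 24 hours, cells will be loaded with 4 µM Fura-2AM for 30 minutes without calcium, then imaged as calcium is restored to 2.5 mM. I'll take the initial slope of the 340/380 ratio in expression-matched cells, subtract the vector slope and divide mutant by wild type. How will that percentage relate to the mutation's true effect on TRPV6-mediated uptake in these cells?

TRPV6 is constitutively active, so restoring calcium after calcium-free loading produces immediate influx from a low cytosolic baseline. Fura-2's ratio flattens at high calcium, but it is approximately linear early in the rise, when channel inactivation and calcium clearance also matter least. Your initial slope, sampled promptly, therefore tracks influx. Subtracting the vector slope removes endogenous entry, matching eGFP accounts for expression, and dividing by wild type cancels the shared conversion from ratio to calcium.

Your percentage should thus be a good estimate of the mutant's relative uptake: 40% means roughly a 60% reduction, whether through gating, permeation or surface delivery. Calculate it for each day and report the mean and uncertainty across the four transfections.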